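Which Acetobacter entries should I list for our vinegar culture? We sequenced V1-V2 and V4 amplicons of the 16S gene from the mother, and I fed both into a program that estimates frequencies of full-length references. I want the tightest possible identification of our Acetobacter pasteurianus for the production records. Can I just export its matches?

First rerun the whole community on V1-V2 alone and V4 alone, keeping your settings. Joint reconstruction fits read counts, so uneven amplification and sequencing errors can add references that simple list intersection would never add. One region quite often does better.

In each run, take all A. pasteurianus groups, share each group's frequency evenly among its members, and normalize within the species to get p. Compare exp(−Σ p ln p), the effective candidate count. Record all three scores and provisionally export the lowest-scoring list. Narrower need not mean correct, so check it against both read sets.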